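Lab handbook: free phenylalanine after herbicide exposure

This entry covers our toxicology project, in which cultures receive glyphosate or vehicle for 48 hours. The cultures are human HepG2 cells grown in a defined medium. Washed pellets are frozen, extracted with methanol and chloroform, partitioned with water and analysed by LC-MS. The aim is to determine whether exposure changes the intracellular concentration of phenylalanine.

Use the ordinary water partition. Glyphosate-treated plants need more care because they can accumulate arogenate, which turns into phenylalanine in unbuffered extracts and inside the spectrometer. Those samples call for pH 10 buffer and chromatographic separation of the two compounds. Human cells have no shikimate pathway and make no arogenate, so that source of error is absent.

1. Add labelled phenylalanine with the cold extraction solvent. Losses and ion suppression are the main concerns here, and this standard tracks both.
2. Add water, centrifuge and collect the upper phase. Alkaline buffer is unnecessary because there is no arogenate to protect.
3. Dry the extract and redissolve it in the usual injection solvent, so that samples match the calibrants.
4. Run treated and control samples in random order, so that instrument drift cannot mimic a treatment effect.
5. Quantify the peak at the standard's retention time and normalise to cell number, because exposure may affect growth.

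Interpret a reproducible difference between the groups as a real change in cellular phenylalanine.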